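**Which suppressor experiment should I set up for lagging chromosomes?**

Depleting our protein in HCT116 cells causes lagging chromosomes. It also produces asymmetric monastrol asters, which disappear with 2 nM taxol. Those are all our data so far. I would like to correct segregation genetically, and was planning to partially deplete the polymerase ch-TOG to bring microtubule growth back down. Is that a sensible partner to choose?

**Best answer**

Taxol-reversible asymmetry can appear after removing either a positive or a negative regulator of assembly. Your data connect the protein to spindle dynamics, but choosing ch-TOG assumes that growth has increased. If assembly is already weakened, you could make matters worse.

Settle that before picking a partner.

1. Put depleted and control cultures on ice for one hour, add warm medium, and fix at intervals. Measure prometaphase spindle volume from z-stacks, including an unwarmed sample, since surviving microtubules give recovery a head start.
2. Test 1 µM purified protein with tubulin and 1 mM GTP at 37 °C, reading absorbance at 340 nm and confirming filaments by microscopy. Use too little tubulin for controls to assemble when testing promotion, and enough when testing inhibition.
3. Track EB3 comets during mitosis, because your strategy specifically depends on plus-end speed.

Faster comets would justify trying ch-TOG. Delayed regrowth plus stimulated polymerisation would identify an assembly promoter and call for rethinking your model. This caution has a narrow basis and other groups' experience is mixed, so verify it in HCT116.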